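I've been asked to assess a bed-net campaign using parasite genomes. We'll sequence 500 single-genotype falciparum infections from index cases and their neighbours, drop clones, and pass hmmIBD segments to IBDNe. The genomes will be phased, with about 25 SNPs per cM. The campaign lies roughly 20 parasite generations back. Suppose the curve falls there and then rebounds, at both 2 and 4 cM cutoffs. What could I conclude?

Most reviewers would suspect bad calls near 2.5 cM, but these are the data on which hmmIBD performs well. What bothers me is recruiting through contacts, which tends to collect relatives. A model that explains all sharing with one history must accommodate them somehow, and the resulting error can land well away from their true age.

Neighbouring cases may carry sibling parasites, and dropping clones leaves those in. In simulations, the error appears as a trough around generation 20, which happens to be our campaign date. I could credit the nets with a crash, then blame the programme for a resurgence, when neither occurred.

So the trough could partly reflect segments inherited from ancestors under 1.5 generations ago. Agreement between cutoffs doesn't exclude that, because 4 cM keeps these long segments while weakening the older estimates.

Not every lab sees the effect, so I need to test it here. I'll simulate a smooth history with our sample size, recombination rate and marker density, then use the genealogies to remove the youngest segments. If they matter, the trough should shrink. For field genomes I can only prune by total sharing, trying thresholds from 0.5 down through 0.25. That proxy is unvalidated and can inflate recent sizes, so I'll calibrate it on the simulations. Without independent evidence, such as prevalence surveys, I'll claim neither a crash nor a recovery.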